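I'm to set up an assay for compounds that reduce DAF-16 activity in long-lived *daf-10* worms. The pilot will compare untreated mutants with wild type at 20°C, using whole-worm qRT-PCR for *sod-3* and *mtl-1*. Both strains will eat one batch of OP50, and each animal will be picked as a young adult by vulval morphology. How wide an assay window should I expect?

Most people would worry about the strains developing at different rates, but picking by anatomy matches their stages.

What bothers me is that we're equating a regulator with one of its consequences. It can be busy elsewhere while the conditions for that consequence go unmet. I remember that an RNA-cutting Cas13d enzyme can disturb many genes yet pass a test for broken ribosomal RNA, possibly because it prefers other substrates.

Our two induced genes are an equally narrow test. Young adult *daf-10* worms leave both near wild-type levels, though their long life largely depends on *daf-16*. Nobody knows why. So I expect essentially no window, and we could wrongly decide that there's nothing to inhibit.

What mainly changes in this mutant is that DAF-16-repressed genes go down. I'll add *dod-24*, *dod-17* and C32H11.4, look for two- to fivefold drops across at least three biological replicates, and score them apart from the induced pair. They answer to DAF-12 too, which calls for genetics before any screening. I'll compare *daf-16; daf-10* with the *daf-16* null alone, and do likewise for *daf-12*. A transcript will count as a DAF-16 marker only if its drop shrinks without *daf-16*, with a significant interaction in a two-way ANOVA on ΔCt.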